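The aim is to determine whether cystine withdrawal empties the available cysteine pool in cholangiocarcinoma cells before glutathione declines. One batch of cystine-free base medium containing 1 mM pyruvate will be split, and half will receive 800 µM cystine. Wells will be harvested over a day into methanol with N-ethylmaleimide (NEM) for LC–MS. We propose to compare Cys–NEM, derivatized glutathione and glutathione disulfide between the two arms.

The analysis will use the NEM extracts alone. Additional extracts are called for when pyruvate varies between arms, since in bile duct cancer cells with high cystine uptake it ties up cysteine in an adduct that NEM extraction depletes. Both arms here receive the same pyruvate from one base medium. NEM is the right choice for the direction of a large change in cysteine supply, and for glutathione and its disulfide. We will label Cys–NEM as chemically available cysteine, normalize each analyte to its time-matched control, and compare when the declines begin.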